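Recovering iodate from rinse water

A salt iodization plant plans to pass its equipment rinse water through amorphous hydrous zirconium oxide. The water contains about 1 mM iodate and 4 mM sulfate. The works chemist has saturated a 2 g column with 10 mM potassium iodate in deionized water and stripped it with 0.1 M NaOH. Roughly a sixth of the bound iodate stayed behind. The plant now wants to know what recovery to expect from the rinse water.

Expect lower capacity but nearly complete recovery. The iodate that resists alkali depends on how the column was loaded. It appears after concentrated, pure feed and largely vanishes with more dilute feed containing sulfate. Deducting a sixth therefore tends to understate recovery. Deducting the same amount per gram is worse, because that could cancel the entire working load. Sulfate may compete for the sites that bind irreversibly, although its effect has not been separated from that of dilution.

To obtain a design figure, run the rinse water, at its usual pH, through fresh oxide until effluent iodate settles at the feed level. Calculate uptake as q = Σ(C₀ − C)ΔV/m, where C₀ and C are feed and effluent concentrations, ΔV is fraction volume and m is sorbent mass. Keep any negative terms.

Rinse briefly and strip with 0.1 M NaOH until release is negligible. Recovery is the amount released divided by qm. Rinse again, pass 0.1 M HCl until outlet and inlet pH agree, and repeat for several cycles. Report the first separately, since it may be lower.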